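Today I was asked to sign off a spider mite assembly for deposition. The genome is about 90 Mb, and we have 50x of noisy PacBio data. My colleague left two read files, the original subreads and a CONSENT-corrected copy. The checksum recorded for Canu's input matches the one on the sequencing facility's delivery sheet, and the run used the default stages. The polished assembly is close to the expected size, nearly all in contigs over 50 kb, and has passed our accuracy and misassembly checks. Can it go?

That second file would matter if it had gone into Canu in place of Canu's own correction. On a genome this size, doing so can cost an order of magnitude or more in NGA50 and around a third of the sequence. The checksum tells me that Canu received the raw delivery, though, and the default stages include correction. The CONSENT copy played no part in building these contigs.

I can take the size and quality checks at face value, with no rerun. I will record the command and input file, and approve the deposition.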